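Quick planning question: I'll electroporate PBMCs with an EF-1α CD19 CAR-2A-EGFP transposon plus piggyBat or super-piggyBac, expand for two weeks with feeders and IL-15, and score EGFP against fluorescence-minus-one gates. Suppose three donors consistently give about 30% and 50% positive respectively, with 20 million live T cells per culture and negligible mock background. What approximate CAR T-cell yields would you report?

I'd report about 6 million CAR T cells per culture with piggyBat and about 10 million with super-piggyBac. That's 30% and 50% of 20 million, taking your percentages from the live T-cell gate, so super-piggyBac yields roughly 1.7 times as many under these conditions.

The thing I'd pause over is whether some EGFP could still come from plasmid that never integrated. That would matter in the first few days after electroporation. After two weeks of expansion, though, the cells have divided many times, and the non-replicating plasmid and its early protein have been largely diluted or degraded. It wouldn't plausibly account for a third to a half of the cells, or for the gap between two arms given the same transposon.

EGFP is also a reasonable stand-in for the CAR, because the 2A design makes both from one reading frame, with the CAR translated first. Your fluorescence-minus-one gates set the boundary, and the negligible mock background tells me that autofluorescence from activated cells or leftover feeders isn't inflating the count. Since the total T-cell numbers are equal, the higher percentage translates directly into a higher yield.

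I'd show the three donors as paired points and describe the result as approximately 6 × 10⁶ versus 1 × 10⁷ CAR T cells per culture at day 14, identified by EGFP expression.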